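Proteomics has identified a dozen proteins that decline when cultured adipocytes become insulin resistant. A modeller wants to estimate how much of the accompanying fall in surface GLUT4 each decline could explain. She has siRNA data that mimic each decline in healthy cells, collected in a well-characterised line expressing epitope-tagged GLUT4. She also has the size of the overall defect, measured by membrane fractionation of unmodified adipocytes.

Her estimate is share = d / D, where d is the fractional fall in native surface GLUT4 caused by depleting one protein, and D is the fractional fall in resistant cells.

The siRNA data supply a different quantity, t, the fall in surface tag. Writing t = s × d + error gives an apparent share of s × d / D, plus error. Every contribution therefore shrinks with s, and the defect looks unexplained. Normal expression, localisation and drug responses do not exclude an s near zero.

To find s, knock down around ten established regulators to equal depth in tagged and unmodified cells. Express surface signals relative to non-targeting controls, and regress the tagged responses on the native ones at each insulin dose. Fit endogenous transferrin receptor between the lines too. If only GLUT4 gives a flat slope, suspect the construct. If both do, examine transfection and precision.

She can substitute t for d when s approaches one and residuals resemble replicate variation. Otherwise she must measure d directly in unmodified cells, since rescaling cannot repair weak agreement. How commonly reporters fail this way is unknown.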